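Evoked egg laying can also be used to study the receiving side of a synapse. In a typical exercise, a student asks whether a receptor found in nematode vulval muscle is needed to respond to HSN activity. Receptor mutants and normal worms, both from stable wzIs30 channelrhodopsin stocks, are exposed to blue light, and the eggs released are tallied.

Two copies of wzIs30 cause faulty HSN development in a minority of animals. The frequency is unmeasured and may depend on background, so even matched stocks can differ in their neurons, imitating a muscle defect. The comparison should therefore use heterozygotes. For mutant and control alike, mate transgene-homozygous males to otherwise identical hermaphrodites without the transgene, and test the YFP-positive daughters. Repeat the mating for every experiment. Examine HSN morphology in each genotype, and attribute a reduced response to signaling alone only if the neurons look normal.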